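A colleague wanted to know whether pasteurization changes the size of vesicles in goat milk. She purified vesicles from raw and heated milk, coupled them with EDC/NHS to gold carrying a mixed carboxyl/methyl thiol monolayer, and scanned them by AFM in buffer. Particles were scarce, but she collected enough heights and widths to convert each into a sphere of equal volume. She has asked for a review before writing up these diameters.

These diameters could be about half the true values. Although this surface avoids a polycation, it can flatten vesicles, probably through hydrophobic contact and direct anchoring. The scarcity of particles also suggests rupture or selective capture. Her conversion allows for flattening, but it cannot restore vesicles that burst or never attached.

She should repeat both samples on freshly cleaved mica, which tends to hold more vesicles and keep them taller when coated as follows. Apply 0.01% poly-L-lysine, then 0.2% glutaraldehyde, then vesicles in amine-free buffer, allowing 30 minutes each and rinsing with PBS after each. Image under PBS in tapping mode within a day.

For about 100 particles per sample, she should calculate (D²H)^(1/3) from height H and tip-corrected diameter D. If H/D falls as this size rises, larger vesicles are flattening more.

The evidence for this surface preference is limited and comes from exosomes. She should therefore size the same milk preparations by electron microscopy and use the surface that agrees better before drawing conclusions about pasteurization.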